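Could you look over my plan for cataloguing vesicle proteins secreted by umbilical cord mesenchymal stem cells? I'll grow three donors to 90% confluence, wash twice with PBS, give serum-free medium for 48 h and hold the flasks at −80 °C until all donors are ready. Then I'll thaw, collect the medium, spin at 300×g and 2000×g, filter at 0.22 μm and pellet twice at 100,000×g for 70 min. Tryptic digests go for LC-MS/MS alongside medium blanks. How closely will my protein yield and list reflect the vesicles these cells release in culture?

The step that matters most is the hold at −80 °C. As written, the flasks are frozen with the cells still attached beneath their medium, and the medium is collected only after thawing. Freezing without cryoprotectant ruptures most cells, releasing cytosol and fragments of plasma membrane, endoplasmic reticulum, mitochondria and endosomes, along with internal vesicles that were never secreted.

The clearing steps cannot undo this. The low-speed spins remove cells, nuclei and large debris, but broken membranes reseal into small vesicles that pass a 0.22 μm filter and pellet at 100,000×g. Ribosomes and other large complexes also sediment, and a second ultracentrifugation simply pellets them again. Because secreted vesicles represent only a small fraction of a monolayer's protein, even a few percent of the cellular protein reaching the pellet could rival or exceed them. Medium blanks contain no cells and will not reveal this, while CD9, CD63 and CD81 will be present either way.

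Some death during 48 hours without serum would also contribute debris, but in a healthy culture this is minor beside lysis of nearly the whole monolayer.

The yield will therefore be inflated, probably severalfold or more as a rough estimate, and the list will largely resemble a cell membrane and particle fraction, rich in ribosomal, endoplasmic reticulum, mitochondrial and cytoskeletal proteins. Genuine vesicle proteins will be included but cannot be reliably distinguished. The remedy is to collect the medium from living cells at 48 hours, check their viability, perform the 300×g and 2000×g spins and filtration immediately, and freeze only the cell-free supernatant until all donors are ready. Calnexin, GM130 and cytochrome c should then be strongly depleted relative to cell lysate. Any flasks already frozen should be replaced with fresh cultures.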